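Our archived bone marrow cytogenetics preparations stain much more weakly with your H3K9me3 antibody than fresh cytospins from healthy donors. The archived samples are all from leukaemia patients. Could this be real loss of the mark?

It could be, but the preparation is the much likelier explanation. Cytogenetics samples are normally treated with hypotonic solution and fixed repeatedly in 3:1 methanol/acetic acid, which extracts much of the histone. Storage can weaken staining further. Because all your patient samples were handled one way and all your controls another, this comparison cannot separate disease from processing.

I would check it in this order:

1. Confirm how the archive was fixed and stored, and whether any slides were baked or trypsinized for banding, since both can further reduce staining.
2. Split one fresh sample. Fix half as you do your cytospins, put half through the full cytogenetics protocol, and stain them together. A drop in the second half shows that processing alone reduces the signal.
3. Stain archived and fresh slides for total H3. If that is also weak in the archive, general histone loss or damage is likely. Normalizing to it won't reliably rescue the comparison, because extraction may be uneven.
4. Stain non-leukaemic marrows of similar storage age from the same archive, if available. Equally weak staining would point strongly to an artefact.

More antibody or antigen retrieval cannot restore extracted histones, so I wouldn't spend scarce patient slides on optimization.

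To test for real loss, use fresh or viably frozen patient and control cells, handled identically. Fix cytospins in 4% formaldehyde for 10 minutes, permeabilize in 0.2 to 0.5% Triton X-100 for 10 minutes, and measure nuclear H3K9me3 relative to total H3 at identical, unsaturated settings. Normal CD34-positive progenitors are a better control for myeloid blasts than whole marrow, because heterochromatin changes with maturation. Confirm any difference by western blot against total H3.

If no frozen cells exist, ask pathology for the patients' formalin-fixed clot sections or trephines, with controls matched for age of block and decalcification. The cytogenetics preparations are still valuable for DNA FISH.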